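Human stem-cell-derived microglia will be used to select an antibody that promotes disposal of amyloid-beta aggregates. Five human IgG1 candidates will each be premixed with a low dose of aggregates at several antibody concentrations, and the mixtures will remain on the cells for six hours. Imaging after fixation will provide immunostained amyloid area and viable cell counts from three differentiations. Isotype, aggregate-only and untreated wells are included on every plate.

Stained area will be treated as the balance of entry and breakdown. Because Fcγ receptor engagement can speed lysosomal clearance, the brightest cultures may be those that digest their cargo least well. Effective antibodies can lower tau staining in mouse microglia, but that direction cannot be assumed for human cells and amyloid.

We will first run a time course to confirm that control staining is well above background at six hours. Detection will use a non-competing antibody and a secondary that does not recognise human IgG. For each dose and differentiation, R will be the candidate's above-background area per viable cell divided by the isotype's.

Before ranking, we will compare candidates with effectorless versions carrying identical variable domains. We will also titrate bafilomycin A1 from one hour beforehand, with and without antibody.

If R is below 1 and both interventions restore staining, candidates will be ranked by 1 − R, largest first. Inhibitor rescue will support lysosomal involvement only, since basal breakdown also stops. If staining instead rises, we will measure amyloid loss from the medium to assess uptake and will not equate brightness with disposal.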